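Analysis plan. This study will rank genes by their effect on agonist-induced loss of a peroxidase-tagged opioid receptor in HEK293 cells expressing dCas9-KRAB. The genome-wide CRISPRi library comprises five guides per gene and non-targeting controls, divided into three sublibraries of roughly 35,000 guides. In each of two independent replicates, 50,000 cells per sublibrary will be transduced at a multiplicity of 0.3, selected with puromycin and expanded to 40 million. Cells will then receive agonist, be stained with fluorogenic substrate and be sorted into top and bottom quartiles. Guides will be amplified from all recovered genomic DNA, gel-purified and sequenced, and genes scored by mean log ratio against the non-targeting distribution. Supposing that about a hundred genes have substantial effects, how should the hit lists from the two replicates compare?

Agreement depends on both replicates sampling the same guides. Transducing 50,000 cells at a multiplicity of 0.3 gives about 15,000 integrations for 35,000 guides, or 0.43 per guide. Even with an evenly distributed library, only about 35% of guides will enter each replicate, mostly through a single founder cell, and about 12% will enter both. Expansion to 40 million cells cannot restore the missing guides.

A typical gene will retain one or two of its five guides, and roughly one gene in nine will have none. Some surviving guides will be ineffective, and clonal differences in receptor expression will masquerade as guide effects. The non-targeting distribution will be broadened for the same reason.

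The hit lists will therefore overlap poorly. A few strong genes may recur, but many true hits will be missed, many single-replicate hits will be spurious, and absence will be uninformative. Transduction should be increased to roughly 60 million cells per sublibrary per replicate, giving about 500 founders per guide, with that coverage maintained through sorting.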